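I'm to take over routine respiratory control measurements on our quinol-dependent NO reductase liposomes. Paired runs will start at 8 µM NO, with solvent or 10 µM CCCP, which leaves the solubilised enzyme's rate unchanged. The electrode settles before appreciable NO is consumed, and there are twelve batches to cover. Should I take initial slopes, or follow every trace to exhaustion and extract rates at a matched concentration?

Electrode lag is the standard objection to initial slopes, but ours settles in time.

What gives me pause is assigning a whole rate difference to the gradient. That fails whenever a second influence bears unequally on the two runs. Valinomycin can do this by inhibiting the reductase directly, hiding the stimulation, but we use a protonophore alone that is harmless in detergent. NO can do it too, preferentially slowing uncoupled enzyme so that early slopes make good batches look poor.

That effect needs NO above roughly 20 µM, however. Our runs begin at 8 µM, within the 5–10 µM range where activity peaks, and the concentration only falls. Initial slopes are thus already rates at the same low NO, and waiting for exhaustion would just cost time. I'll take the initial slopes and divide uncoupled by coupled for each batch.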